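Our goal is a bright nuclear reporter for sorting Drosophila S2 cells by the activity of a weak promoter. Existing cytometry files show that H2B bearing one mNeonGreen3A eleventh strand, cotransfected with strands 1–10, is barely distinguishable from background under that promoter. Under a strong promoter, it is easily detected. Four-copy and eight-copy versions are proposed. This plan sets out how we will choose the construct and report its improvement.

The most consequential choice is the unit being repeated. Four unmodified strands can be expected to give only about 1.3 times the signal of one, even with spacers and ample partner. They probably self-associate, so redesign comes first.

1. We will model the array alone to locate hydrophobic contacts, and inspect the assembled barrel for dispensable residues.

2. Every repeat will be trimmed from 16 residues to positions 1–13. This removes an aspartate and two methionines that contribute little to folding, the methionines being part of the predicted cluster.

3. We will add one or two terminal aspartates, which may make neighbors repel, and make each design with either phenylalanine or tyrosine at position 12. Five-residue glycine-serine spacers will separate the copies.

4. All arrays will remain fused to H2B, since unfused arrays are dim. Inserts that resist synthesis will be doubled by successive BglII/BamHI ligations.

5. Candidates will compete as arrays against the native array, because single tags can mask the fault. Single copies and intact protein will serve as controls. Each tag transcript will encode a reference fluorophore, and the large fragment will have its own marker. We will use a fourfold excess of large-fragment plasmid and constant total DNA.

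6. Among marker-positive cells, brightness B will be the median of split signal divided by reference signal. Gain at n copies will be B(n)/B(1). We will also report B relative to intact protein, because a weakened single tag inflates gain. Even a good array may gain only about two-thirds per doubling.

7. We will confirm an unchanged emission spectrum and examine high expressers for aggregates, especially at eight copies.

Self-association rests on a moderately confident structure prediction, and an edit that helps in human cells may not help in fly cells. Our own array measurements will decide which construct is used for sorting.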